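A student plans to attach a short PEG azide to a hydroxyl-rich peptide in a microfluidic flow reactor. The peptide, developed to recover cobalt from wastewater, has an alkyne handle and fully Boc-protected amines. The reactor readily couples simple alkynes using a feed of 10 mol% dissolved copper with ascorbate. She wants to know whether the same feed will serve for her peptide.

Peptides that bind one transition metal often bind copper as well.

1. Does Boc protection make the existing feed dependable? No. The remaining hydroxyls and amides may sequester the scarce catalyst, leaving no product at the outlet.

2. What should she change before her first run? She should premix the copper with a ligand such as 2,2′-bipyridine, initially at 1:1, and exclude oxygen.

3. Is success assured? No. The mechanism is unproven and findings vary between labs. She should compare short runs with and without ligand by LC-MS, looking for the summed reactant mass.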